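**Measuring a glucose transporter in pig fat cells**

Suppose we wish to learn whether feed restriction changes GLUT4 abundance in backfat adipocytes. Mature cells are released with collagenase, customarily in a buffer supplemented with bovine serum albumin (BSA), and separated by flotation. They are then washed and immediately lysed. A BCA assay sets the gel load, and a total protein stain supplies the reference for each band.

For cells destined directly for lysis, prepare both the digestion and wash buffers without BSA. Otherwise, digest, float and lyse as normal. Washing alone is unreliable because adipocytes hold so little protein that traces of supplement form a substantial share of the lysate. If that share is half, a nominal 10 µg load supplies only 5 µg of cellular protein. Retained albumin may also give a nonspecific band easily confused with GLUT4.

Omission has no apparent cost in yield, but this is not firmly established. Verify it by processing matched tissue portions each way.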